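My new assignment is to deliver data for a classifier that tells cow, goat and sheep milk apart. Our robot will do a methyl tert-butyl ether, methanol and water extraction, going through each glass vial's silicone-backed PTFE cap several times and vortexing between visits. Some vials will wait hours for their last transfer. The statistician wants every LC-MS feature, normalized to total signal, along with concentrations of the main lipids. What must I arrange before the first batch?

The caps come first. Under this treatment, silicone-backed septa release intense polysiloxane peaks, which would enter both the feature table and the total used to normalize it. Keeping solvents away from plastics will not prevent that. How much polysiloxanes alter lipid signals or identifications is not established, so I cannot assume that deleting their columns later would settle things.

Perhaps the ether washes silicone exposed by the punctures, or perhaps siloxanes arrive from the edges or on the needle. Removing the silicone helps either way.

First, I will get plain PTFE discs with no backing. I expect peaks more than 100-fold lower, while PTFE/red rubber would give me only about tenfold.

Second, I will pair the discs with a conical side-port needle, point style 5. Blunt needles occasionally core discs, clogging the syringe or leaving debris, and conical bottom-port needles still clog now and then. The evidence is qualitative, but the side-port design works consistently.

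Third, I will run milk-free blanks with each closure through every puncture and vortex step, since the remedy is established on only one robot. Solvent injected straight from the bottle would bypass the caps. I will compare the series of ions separated by 74.019 Da.

Fourth, I will allow for discs not resealing. Labeled internal standards go in before extraction, and waiting vials stay at 4°C. Steady ratios to those standards can hide solvent loss, so I will weigh a pierced vial of solvent at the start and end of the longest wait. If the loss matters, I will first try shortening that wait.

Finally, I will let the blanks decide. If both are low, the current caps can stay. If both are high, I will look into the solvents, other vials and LC system. If the discs bring a sharp drop, all the milk gets extracted with discs and the side-port needle.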